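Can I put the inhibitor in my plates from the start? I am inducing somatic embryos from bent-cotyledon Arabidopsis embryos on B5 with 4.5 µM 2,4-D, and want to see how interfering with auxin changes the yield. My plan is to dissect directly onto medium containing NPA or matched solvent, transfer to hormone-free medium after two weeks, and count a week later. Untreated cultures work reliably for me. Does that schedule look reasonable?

Dosing from dissection is the usual design, and it misleads when the compound kills fresh explants, because dead tissue then passes for blocked embryogenesis. That can happen with the auxin biosynthesis inhibitor yucasin, which is why embryos get a day without it first.

You are using NPA, however. It inhibits auxin transport and can be applied to these explants from dissection, so you have no need for that extra day. Go ahead and plate directly, note survival and growth as in any culture, and compare your counts with the solvent control.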